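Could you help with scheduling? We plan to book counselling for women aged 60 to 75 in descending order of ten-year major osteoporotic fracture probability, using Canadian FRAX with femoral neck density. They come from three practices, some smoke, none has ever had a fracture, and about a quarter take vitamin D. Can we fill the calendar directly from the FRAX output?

A ranking can go wrong when one input lumps together people with different risks, because the worst affected get a watered-down estimate and wait too long. FRAX's prior-fracture box does this by ignoring site and number. Even for fractures over two years old, with density entered, the Canadian major fracture probability needs multiplying by 1.3 after a clinical vertebral fracture or at least two fractures. Hip probability needs 1.7 after at least two, although a lone hip fracture needs nothing.

That problem requires previous fractures to lump together, and your women have none. Enter "no" for prior fracture, supply femoral neck density and the other risk factors as usual, and keep the probabilities as they come. Sort from highest to lowest and book the appointments in that order.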